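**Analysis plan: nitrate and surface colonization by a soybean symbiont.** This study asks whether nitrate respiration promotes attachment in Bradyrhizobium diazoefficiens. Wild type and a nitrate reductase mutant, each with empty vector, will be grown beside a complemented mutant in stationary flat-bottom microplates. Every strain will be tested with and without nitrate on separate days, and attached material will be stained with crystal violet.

The primary outcome will be bottom staining, quantified from blank-corrected images taken before any dye is dissolved. Surface rings will be scored from side views. Whole-well absorbance will be secondary, because a vector-enlarged ring could make a doubling on the oxygen-poor bottom almost invisible in the total.

We will add plasmid-free wild type and mutant, and test the gene's role by comparing their bottom responses to nitrate. Since a vector effect is not established for this organism, we will also compare their rings with those of their vector-bearing counterparts.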